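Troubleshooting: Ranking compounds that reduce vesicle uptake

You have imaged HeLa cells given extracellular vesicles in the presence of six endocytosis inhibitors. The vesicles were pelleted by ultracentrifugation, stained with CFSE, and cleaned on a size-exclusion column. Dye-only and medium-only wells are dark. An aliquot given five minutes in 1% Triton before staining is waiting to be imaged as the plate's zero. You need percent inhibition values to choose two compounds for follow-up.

Do not assign that aliquot a value of zero. It may glow nearly as brightly as untreated material, because CFSE stains both surviving vesicles and protein aggregates, and both can pass through the column. Dark blanks exclude neither. Evidence on how often this happens is limited, so compare your treated and untreated eluates by particle count, fluorescence, and electron microscopy. If bilayers remain, strengthen the lysis. If fluorescent particles lack bilayers, try a density gradient. Meanwhile, subtract dye-only background and rank the compounds by their effect on cell-associated CFSE-labeled material.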